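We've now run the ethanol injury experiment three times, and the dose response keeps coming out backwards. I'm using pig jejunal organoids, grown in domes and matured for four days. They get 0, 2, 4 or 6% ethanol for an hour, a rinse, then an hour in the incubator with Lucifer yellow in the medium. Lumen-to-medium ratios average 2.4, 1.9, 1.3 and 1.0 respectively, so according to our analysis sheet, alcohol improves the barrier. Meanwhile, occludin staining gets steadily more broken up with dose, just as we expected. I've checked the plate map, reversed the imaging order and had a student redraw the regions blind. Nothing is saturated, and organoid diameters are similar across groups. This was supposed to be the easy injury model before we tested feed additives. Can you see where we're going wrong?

I think your ethanol injury is working, but the ratio is measuring something other than leak. Passive entry can only bring the lumen up to the medium's concentration, so 2.4 in controls needs another explanation, while 1.0 at 6% is what a fully leaky organoid should give.

My best bet is that healthy organoids pump Lucifer yellow into the lumen, probably through apical BCRP, and intact junctions trap it there. Ethanol would let accumulated dye escape and may impair transport, pulling the ratio towards 1, consistent with your occludin staining. Not all cultures accumulate the dye, so confirm it in your pig line. The alternatives are luminal autofluorescence that washes out after injury, or a calculation problem. Check one control by hand first, because an inverted formula would make your real ratios about 0.42, 0.53, 0.77 and 1.0. If control lumens look darker than their surroundings, the analysis is at fault. Measure the reference beside each organoid at the same depth.

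If they really are brighter, run 0 and 6% ethanol with no tracer, Lucifer yellow, Lucifer yellow plus the BCRP inhibitor Ko143 (2 µM) or the broader probenecid (1 to 2 mM), and 4 kDa FITC-dextran. Bright lumens without tracer indicate autofluorescence, while reduced accumulation with an inhibitor supports transport. Then give loaded controls EDTA in excess of the medium's calcium and magnesium for 30 minutes. If they fall towards 1 while untreated ones hold steady, you can score injury by preloading the dye and measuring the fraction retained after ethanol.

For the additives, I'd use the dextran at about 1 mg/ml, with 2 to 5 mM EGTA as a positive control. Many plant compounds inhibit efflux transporters, so they could shift Lucifer yellow readings without changing the barrier.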